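Dear colleague,

X-ray scattering is used to tell how far collagen fibrils stretch, by following a repeating spacing as a percentage of its starting value. Treating tendon with methylglyoxal shortens that starting value, so fibrils seem more extensible even when they finish at the same spacing as controls.

Calcium imaging has a similar weakness. The dye Fura-2 is read as one fluorescence signal divided by another, but the two can fade unequally. The ratio then drifts, and a cell can seem to recover faster than it does. In both cases, movement in the yardstick gets credited to the specimen. Now to your project.

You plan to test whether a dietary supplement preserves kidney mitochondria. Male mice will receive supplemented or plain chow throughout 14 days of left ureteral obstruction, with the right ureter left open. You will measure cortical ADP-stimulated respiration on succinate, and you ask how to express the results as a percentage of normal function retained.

Your percentage also needs a yardstick, and one that shrinks will flatter whatever is measured against it. The right kidney resembles that shortened starting spacing: although the evidence is slim, it can lose about half its succinate respiration by then. It might also respond to the supplement differently from the left, as the dye's signals do to light. You could announce nearly normal function in two impaired kidneys, or reject a supplement because it helped the right one more.

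Please define normal with time-matched, sham-operated mice, including some on each diet. Prepare their mitochondria alongside those from both kidneys of the ligated mice, at equal protein concentration. Show absolute rates first, then express each side against its diet's shams, with confidence intervals.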